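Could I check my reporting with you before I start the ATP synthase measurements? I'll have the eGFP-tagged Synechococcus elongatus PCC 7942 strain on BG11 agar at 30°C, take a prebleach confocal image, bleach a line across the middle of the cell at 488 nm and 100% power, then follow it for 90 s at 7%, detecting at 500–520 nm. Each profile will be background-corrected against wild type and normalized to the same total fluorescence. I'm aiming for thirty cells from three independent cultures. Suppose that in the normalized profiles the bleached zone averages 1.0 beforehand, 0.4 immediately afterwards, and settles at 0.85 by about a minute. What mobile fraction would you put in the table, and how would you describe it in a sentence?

I'll follow the fluorescence from the start. Before the bleach, it comes from tagged ATP synthase in the thylakoids, plus pigment background that the narrow detection window and wild-type correction should largely remove. Could some come from free eGFP or unassembled subunit? A soluble protein would cross this small cell in roughly a second or less, mostly equilibrating before the first postbleach image. It would be a poor explanation for recovery taking a minute.

The bleach then destroys part of the cell's total signal, and imaging removes a little more. In raw intensities, that would prevent full recovery even if everything moved. Here, each profile is scaled to the same total, so complete mixing would restore the original shape and return the zone to 1.0. I therefore shouldn't correct for that loss again, and the remaining 0.15 deficit represents signal that hasn't redistributed.

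Some eGFP could also enter a reversible dark state and light up again where it sits. To explain this recovery without movement, roughly three-quarters of the darkened molecules would have to return. For eGFP after a strong bleach, I'd expect a small minority. If a tenth returned, the true mobile fraction would be roughly 72% against an apparent 75%, which leaves the interpretation intact. Bleaching a few whole cells and watching the unnormalized signal would measure that contribution directly.

That leaves the recovered signal divided by the initial drop: (0.85 − 0.40)/(1.00 − 0.40) = 0.75. I'd put 75% in the table, calculated per cell and reported with its spread. My sentence would be: "Approximately 75% of eGFP-tagged ATP synthase was mobile, with recovery reaching a plateau by about 60 s, while the remaining 25% did not exchange over the 90 s observation period."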